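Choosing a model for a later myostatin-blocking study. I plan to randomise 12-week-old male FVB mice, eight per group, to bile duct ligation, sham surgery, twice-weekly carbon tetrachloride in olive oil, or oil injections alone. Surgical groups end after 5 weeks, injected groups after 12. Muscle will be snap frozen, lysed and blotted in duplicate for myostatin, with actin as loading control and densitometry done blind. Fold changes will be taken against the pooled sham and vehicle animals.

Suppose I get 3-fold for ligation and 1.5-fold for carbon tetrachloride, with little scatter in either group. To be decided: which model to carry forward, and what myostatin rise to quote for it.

My readout is a myostatin band divided by actin, then by a shared control mean. If neither injury raised myostatin, could I still get these numbers?

I would look first at pooling, since the shams finish at 17 weeks old and the oil controls at 24. For the models to tie, sham myostatin would have to be twice the oil value, making both true rises 2.25-fold. But both groups are young adults, the shams have had five weeks to recover, and small oil injections are a mild intervention. A gap of roughly 20% seems more credible, and would only move ligation to about 2.7- or 3.3-fold, leaving it well ahead.

Next I consider actin, because wasting muscle loses it and a shrinking denominator would mimic induction. With unchanged myostatin, actin would have to fall by two thirds per unit of loaded protein to give threefold, or by half relative to the other model to erase the ranking. Atrophy removes actin along with much of the other protein, so I would not expect anything that large, and it would be conspicuous on the blot. Without real induction, I would expect both ratios to sit near one.

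I would carry forward bile duct ligation, which gives the larger rise in less time, and quote an approximately threefold increase in muscle myostatin protein at five weeks against pooled controls. Showing the sham and oil values separately would document that pooling was reasonable. Whether that myostatin drives wasting is for the blocking study to establish.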